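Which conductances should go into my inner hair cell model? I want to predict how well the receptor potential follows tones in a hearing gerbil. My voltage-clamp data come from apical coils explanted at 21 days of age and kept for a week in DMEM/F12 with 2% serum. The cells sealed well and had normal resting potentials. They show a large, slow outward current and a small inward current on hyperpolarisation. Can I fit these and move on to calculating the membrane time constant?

Those fits would describe a regressed cell and make your model respond too slowly. Your medium contains about 1.1 mM calcium, which closes most resting transducer channels and removes a depolarising current that maintains maturity. Expect fast BK current, normally nanoamperes, to vanish by about day 5. The slow delayed rectifier remains, and the immature inward rectifier I_K1 returns, reaching roughly 100 pA by day 8. Resting potential can stay normal throughout.

Check your traces near −25 mV, 0.7–1 ms after stepping from −84 mV, for BK current. Subtract that from the current at 160 ms to obtain the delayed rectifier. Then examine hyperpolarising steps from −64 mV, where I_K1 activates and the mature KCNQ4 current deactivates.

Take your model parameters from acutely dissected cells of matching age. If culture is essential, buffer free calcium to about 40 µM with roughly 2.2 mM HEDTA, checking the result in your medium. Preservation is partial and the timings come from few cells, so compare with acute recordings before fitting.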